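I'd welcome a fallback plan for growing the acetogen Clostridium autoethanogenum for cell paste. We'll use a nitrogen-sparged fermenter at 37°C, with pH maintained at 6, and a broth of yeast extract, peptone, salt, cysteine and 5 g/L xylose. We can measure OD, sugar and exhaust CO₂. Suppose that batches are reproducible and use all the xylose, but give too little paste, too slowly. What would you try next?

Falling pH is what most people would blame, but yours is held steady.

I'd look at the assumption that a rich broth is a sufficient one. Cells with an unusual appetite for one ingredient can exhaust it amid plenty, and then appear inherently unproductive. Insect cells making large amounts of Hedgehog protein do this: processing it uses cholesterol, and secretion can lag in complete medium until more is supplied.

Acetogens have a comparable appetite for metals, and yours get them only from the extracts. You could end up abandoning a good strain. Its close relative C. ljungdahlii is iron-limited in yeast extract, tryptone and fructose medium, despite finishing its sugar, and 20 µM iron(II) gives it about two-thirds more biomass in half the time. For your organism, sugar and peptone, that is only a suspicion.

To settle it, look for a long, flat stretch of CO₂ output while xylose remains. Then use one preculture to compare 0, 5, 10 and 20 µM added iron(II), the top dose being 5.6 mg/L ferrous sulfate heptahydrate. Include ferrous chloride at matched iron to exclude a sulfate effect. If iron is limiting, the plateau should come later as the dose rises, with either salt. If it doesn't move, try other nutrients singly, then product inhibition. If it does, raise the dose until the rate climbs right up to xylose exhaustion, and remeasure your yield.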